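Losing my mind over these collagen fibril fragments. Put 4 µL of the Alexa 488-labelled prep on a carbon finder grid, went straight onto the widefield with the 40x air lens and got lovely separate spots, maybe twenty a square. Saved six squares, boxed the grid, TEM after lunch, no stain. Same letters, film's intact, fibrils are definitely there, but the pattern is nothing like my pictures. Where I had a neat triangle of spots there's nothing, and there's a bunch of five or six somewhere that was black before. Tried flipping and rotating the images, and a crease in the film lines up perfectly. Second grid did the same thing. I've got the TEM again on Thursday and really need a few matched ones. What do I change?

It sounds as though you imaged the grid while the drop was still wet, and the fibrils moved as it dried. The crease lining up shows that your location and orientation are right. Loose fibrils get swept into bunches by the retreating water, so attach them, wash off the rest and dry the grid before taking any pictures.

Glow discharge the carbon for about 30 seconds, apply your 4 µL and leave it for two to five minutes under a lid with damp tissue. Blot from the edge, touch to two or three drops of water, blot again and dry for at least 15 minutes in the dark. Then image film side up with the same 40x air lens, with no coverslip, saving a brightfield picture of each square. Washing will cost you some fibrils, so adsorb for longer if they're too sparse. Alexa 488 may also be dimmer dry and against carbon, so expect a longer exposure.

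If drying costs too much signal, thin gelatin may keep the fibrils bright, separate and in place. Cool dissolved 2% gelatin to about 30 °C to spare the collagen, mix 1:1 with your prep and cool to room temperature. Apply 5 µL for two minutes, blot, image promptly, then dry without washing or staining. Gelatin suits cellulose nanocrystals but could hide unstained collagen, since both gelatin and collagen are protein, so check TEM contrast on one grid first.

You can test for movement before Thursday without the TEM. Photograph a few squares on the dry grid, box it, carry it around, and photograph them again an hour later. If the pattern holds, you're ready. Put your two old grids back on the widefield too. Squares you photographed but spared from the beam should show the rearrangement, and any that still fluoresce can be mapped again and used.

If your grids really were dry the first time, the next suspect is that the spots were dye or protein aggregates, while the fibrils lying flat on carbon were quenched. That would give a stable pattern that still doesn't match. Clean up the prep by gently pelleting and resuspending the fibrils, and try the Formvar face of a Formvar/carbon grid, which also helps if the dry signal is too weak.

For Thursday, take two or three verified grids and choose isolated spots near creases or square corners. A sparse sprinkling of 100 to 200 nm fluorescent beads in another colour will make the matches much easier to confirm.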